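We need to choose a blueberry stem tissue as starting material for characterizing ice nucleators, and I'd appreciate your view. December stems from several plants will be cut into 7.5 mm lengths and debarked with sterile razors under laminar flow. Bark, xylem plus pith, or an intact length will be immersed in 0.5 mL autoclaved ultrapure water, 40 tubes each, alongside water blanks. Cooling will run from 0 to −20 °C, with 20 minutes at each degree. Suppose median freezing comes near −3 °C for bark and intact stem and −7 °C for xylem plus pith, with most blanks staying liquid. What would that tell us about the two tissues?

The handling step I'd examine first is the time under laminar flow, since moving air dries small cut pieces and could leave nucleators poorly wetted. To create your difference, though, drying would have to suppress the wood selectively by four degrees. Thin bark strips should dry at least as quickly, yet they match intact stem. Both tissues are then submerged, with roughly an hour of cooling before −3 °C and over two hours before −7 °C. That is ample to rewet the exposed surfaces of such short pieces, so drying is an unlikely explanation.

The razor also opens cells, releases sugars and phenolics, and may leave traces of bark on the wood. Solutes diluted into 0.5 mL should depress freezing by only a small fraction of a degree. Bark carryover would make the wood freeze warmer, narrowing the gap. The agreement between bark and intact stem also argues against peeling having created the activity, while the mostly liquid blanks show that the water and tubes contribute little.

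Finally, sterile tools prevent new contamination but leave the stem's resident microbes in place. Ice-nucleating bacteria can act near −3 °C, so the bark's activity could be of plant or microbial origin. That affects what you eventually isolate, but it doesn't change where the activity is.

I'd conclude that bark holds the most active nucleators and is sufficient to account for the freezing of intact stem in this assay. Xylem plus pith has real but weaker activity, from either less effective nucleators or far fewer of the same ones. Use bark as your starting material, keeping the wood as a low-activity comparison. A dilution series normalized to tissue mass would then quantify the enrichment, and surface washing, heat and protease treatments would begin to show what the nucleator is.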